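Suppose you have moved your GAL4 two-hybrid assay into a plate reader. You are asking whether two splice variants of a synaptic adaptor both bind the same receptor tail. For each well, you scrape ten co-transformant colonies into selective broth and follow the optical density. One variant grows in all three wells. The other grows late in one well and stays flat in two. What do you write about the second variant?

You may want to write "no reproducible binding", but think about what went into those wells. With some real interactions, only about one colony in twenty to one in five turns on the reporters. At one in twenty, the chance that ten colonies include no responder is 0.95 to the tenth power, or 60%. A true binder could easily give you two flat wells and one late one. So could background, and the curves cannot tell you which you have.

Give every colony its own test. Take 50–100 per plasmid pair, and the same number from both empty-vector controls. Patch each onto reporter medium and onto medium that selects only for the plasmids. Count responders over viable colonies, and compare with the controls by Fisher's exact test. If the excess returns in a new transformation, call it an interaction, however many colonies stay silent, and check it biochemically.

We have little evidence on how widespread this behavior is. Counting colonies is how you find out for your own proteins.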